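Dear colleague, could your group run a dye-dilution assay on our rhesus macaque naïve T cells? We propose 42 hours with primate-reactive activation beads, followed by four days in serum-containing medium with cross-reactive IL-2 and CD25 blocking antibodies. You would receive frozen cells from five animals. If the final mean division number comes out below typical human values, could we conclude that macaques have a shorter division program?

Your endpoint requires cells to outlast the withdrawal of a likely survival factor. Under such conditions, differences in who survives can pass for differences in behavior.

Human naïve cells die under this blockade, making late division estimates unreliable. I suspect macaque cells will too, so a low value might reflect attrition and be mistaken for a species trait.

For human cells, adding about 30 U/mL IL-2 with both blockers maintains survival without extending division, even though it exceeds their neutralizing capacity. We can't assume that transfers to your species and antibodies. Let's first compare blockade alone with blockade plus IL-2 at 31.6 U/mL and two lower doses, counting daily. We'll look for better late survival with unchanged division and Myc decline, then compare species side by side, each in its validated medium.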